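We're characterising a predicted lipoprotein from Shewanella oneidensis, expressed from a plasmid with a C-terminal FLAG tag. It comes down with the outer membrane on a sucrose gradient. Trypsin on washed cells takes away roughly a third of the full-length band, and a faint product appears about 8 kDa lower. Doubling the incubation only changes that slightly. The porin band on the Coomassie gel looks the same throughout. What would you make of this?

I'd call it inconclusive for surface exposure. The early plateau suggests that one pool is accessible and the rest protected, but that pool could simply be in damaged cells. Porins resist trypsin even in broken envelopes, so that band doesn't establish integrity, and the gradient can't tell you which way the protein faces.

My first suspicion is a periplasm-facing protein in a partly leaky population. Genuine partial export is also plausible, since Shewanella sends lipoproteins such as MtrC and OmcA to the surface by type II secretion, which overexpression could saturate.

Assuming this is an anti-FLAG blot, the smaller product retains its C terminus, so it has lost about 8 kDa from the lipid-anchored end. It should then wash away if it is outside, unless something holds it there, so check the digest supernatant.

Next, compare intact and deliberately permeabilised cells with 0, 10 and 100 µg/mL trypsin for 30 minutes. Use fresh, weakly induced cells, wash gently with 5 mM magnesium present, and quench with soybean trypsin inhibitor. Probe for a periplasmic protein that demonstrably disappears in the permeabilised sample. If it also falls by a third in intact cells, you have leakage. If it holds, exposure is likely, and I'd confirm by anti-FLAG staining of live cells with a viability dye, ideally with the gene tagged on the chromosome.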